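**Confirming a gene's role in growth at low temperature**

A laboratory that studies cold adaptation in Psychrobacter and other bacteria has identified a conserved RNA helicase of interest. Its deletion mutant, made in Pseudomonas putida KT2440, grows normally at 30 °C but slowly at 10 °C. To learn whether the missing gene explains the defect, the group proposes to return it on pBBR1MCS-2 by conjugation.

A complementation vector must suit the cell that receives it. In Psychrobacter, pBBR1MCS-2 sometimes fails to replicate, although experience varies among laboratories and it works in at least one strain. An untested recipient from that genus calls for a shuttle with a native replication module, checked empty in that recipient before cloning.

The recipient here is P. putida KT2440, an established host for pBBR1 vectors. The proposal can therefore proceed as written.

Clone the helicase gene with its promoter into pBBR1MCS-2 and verify the sequence. Mate the construct and the empty vector separately into the mutant, and introduce the empty vector into the wild type. Select with kanamycin on a medium that excludes the donor, purify colonies and confirm their plasmids. Then record replicate growth curves for all three strains at both temperatures.

Recovery of growth at 10 °C with the cloned gene, while the empty-vector mutant remains slow, shows that loss of the helicase caused the defect.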